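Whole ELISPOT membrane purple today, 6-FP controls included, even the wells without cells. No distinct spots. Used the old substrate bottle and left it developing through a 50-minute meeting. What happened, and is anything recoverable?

Most likely the plate overdeveloped, helped by ageing substrate. BCIP/NBT usually needs about 5 to 15 minutes, and deteriorated substrate can deposit purple product without any enzyme. Colour in the cell-free wells points to the detection steps, so it says nothing against your cells or 6-FP.

The plate is almost certainly lost for counting, because the precipitate is insoluble and can't be removed selectively. Still, rinse both sides with water, dry it overnight in the dark and image it, since wet membranes look much darker. Any spots that emerge are only a qualitative hint. If you saved supernatants, an ELISA might recover the stronger responses.

Before spending more cells, check these in order:

1. Test the substrate. Put old and fresh substrate on spare coated, blocked wells without conjugate, stopping at 10 and 50 minutes. Colour from the old bottle alone condemns it. If it is already purple or heavily precipitated, just discard it.
2. Test for leftover conjugate. Run cell-free wells through the full detection procedure with fresh substrate at both times. Darkening only at 50 minutes means timing was enough to explain it. If they darken by 10, check the conjugate dilution and wash five or six times, including the underside if your protocol removes the underdrain.
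3. If background persists, check the membrane and medium. Excess ethanol during prewetting can cause leakage and trap reagents, so use about 15 µl of 35% ethanol for no more than a minute. Human serum can bridge the capture and detection antibodies, so compare with FCS if you use it.

For the repeat, use fresh substrate at room temperature, filtered through 0.45 µm, and include a PHA positive control. Check every couple of minutes from five minutes onwards, and stop with plenty of water once the positive spots are crisp. If a meeting looms, leave the plate in PBS after the final wash and add substrate when you return.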